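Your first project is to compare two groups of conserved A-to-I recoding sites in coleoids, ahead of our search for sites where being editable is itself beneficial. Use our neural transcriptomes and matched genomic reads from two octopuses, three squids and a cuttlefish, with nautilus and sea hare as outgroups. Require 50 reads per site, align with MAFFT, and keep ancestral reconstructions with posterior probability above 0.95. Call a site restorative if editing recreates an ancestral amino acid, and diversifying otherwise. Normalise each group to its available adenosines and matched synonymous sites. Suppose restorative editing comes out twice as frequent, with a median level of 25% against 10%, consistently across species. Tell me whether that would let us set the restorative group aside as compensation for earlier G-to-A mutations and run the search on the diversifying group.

I first want to know whether the difference would be real. Matched genomic reads remove most polymorphisms masquerading as editing. Fifty reads give noisy levels at individual sites, but can separate group medians of 25% and 10%. Normalisation deals with unequal opportunity, and the posterior cutoff limits ancestral uncertainty, though not misalignment. Agreement across species partly reflects shared ancestry, but I see no reason to dismiss the pattern.

The ancestral reconstruction, though, does more than assign a direction. It also selects edits whose product has already worked in that protein. The diversifying group contains untested replacements, many presumably harmful, which selection should keep rare and weakly edited. Restorative editing could therefore be more frequent and higher simply because it is better tolerated. Synonymous sites don't correct for that, since they change no amino acid. Compensation predicts the same pattern, so this comparison cannot separate the two.

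Then I need to consider what the animal actually makes. At a restorative site edited to 25%, three quarters of the transcripts still encode the derived residue. That could be sufficient rescue of a mildly harmful mutation. It could equally be a useful mixture of two proteins, with the novel one coming from the unedited transcript. A site that changed from G to editable A offers two regulatable products just as an ancestral A does. Even a demonstrated G-to-A substitution would tell me how the site arose, without telling me why it is retained.

Could I exclude the group anyway, just to be conservative? That would give a search less exposed to compensation, but it risks discarding strongly edited, conserved sites that are among our best candidates. Nor would the remainder be adaptive by default, because diversifying edits may merely be tolerated.

What separates the explanations is whether a genomic G would do as well. Under pure compensation, a return to G should be neutral or favoured, whereas beneficial editability should make it disfavoured.

So I am confident this result would not justify setting the restorative group aside. I would search both groups, keeping ancestry as a label, and test whether editable A is replaced by G less often than a matched neutral expectation.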